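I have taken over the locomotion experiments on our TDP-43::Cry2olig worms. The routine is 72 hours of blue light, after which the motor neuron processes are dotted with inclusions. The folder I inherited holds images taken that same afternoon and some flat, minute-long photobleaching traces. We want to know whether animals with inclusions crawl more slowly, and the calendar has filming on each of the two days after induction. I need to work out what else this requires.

Most people would point to the flat traces, call the inclusions permanent and film whenever convenient. But material leaving with a six-hour half-life loses only about 0.2% per minute, which those traces could never show. These inclusions can remain immobile through six dark hours and still dissolve at around twelve. By my first filming day, I should expect mostly nuclear fluorescence.

So my main job is to measure how long they last.

1. I will image at lights-off and 1, 6, 12, 16 and 24 hours later. Every time point gets fresh animals, since blue excitation can restart clustering.
2. I will take Cry2olig-only worms through the same series. After days of light, even their clusters can be sluggish for a while, so timings from briefly pulsed cells are no guide.
3. I will count inclusions in the first 20 micrometers of neurite and calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)]. N is the mean in illuminated worms, and D is the mean in unlit worms of equal age. Where R falls, I will look for intact neurons with mainly nuclear signal.
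4. I will film while R is close to one, imaging siblings at the same time. Until I have the curve, that means starting at lights-off and finishing within six hours.
5. I will compare speed with the same strain kept dark, because the fusion impairs movement by itself, and with illuminated Cry2olig-only worms, which can crawl slightly abnormally.

The sessions already booked can serve as recovery experiments, where slowness might reflect earlier damage. I cannot claim insolubility without fractionation, or tell whether nuclear protein was reimported or newly made.

The twelve-hour estimate is qualitative and comes from one low-expression model. Other labs' findings are mixed, and stronger expression or mutations might extend it, so our own curve will set the calendar.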